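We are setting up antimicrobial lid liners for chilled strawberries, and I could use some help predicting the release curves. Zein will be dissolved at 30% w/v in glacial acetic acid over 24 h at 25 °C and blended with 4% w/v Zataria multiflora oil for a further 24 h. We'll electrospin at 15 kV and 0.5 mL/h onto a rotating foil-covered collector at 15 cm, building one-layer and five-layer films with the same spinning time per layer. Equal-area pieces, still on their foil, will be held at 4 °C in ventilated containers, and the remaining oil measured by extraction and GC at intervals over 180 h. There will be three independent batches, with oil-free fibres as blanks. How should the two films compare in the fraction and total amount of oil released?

Your GC measures oil that can still be extracted, so anything that lowers recovery will look like release. Oil lost during spinning would appear as a false burst if you used the nominal loading, about 12% of the non-solvent mass, as your starting value. Carvacrol and thymol trapped in zein could also be missed. Both errors could be large, but they are easily avoided by measuring each film at time zero and dissolving the fibres completely in roughly 80% ethanol with an internal standard. A film releasing nothing would then give a flat line, and your blanks would reveal interfering peaks.

The harder question is whether five layers really slow release. These mats are mostly air, and vapour crosses roughly 100 µm of open pores in well under a second, so the extra layers are a poor barrier. If escape from individual fibres were the only slow step, both films would lose the same fraction and the thicker one would release five times as much.

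However, the air above the film also matters. These phenols have vapour pressures of roughly a pascal or less at 4 °C, and their affinity for zein lowers that further. With gentle ventilation, removal could be on the order of a microgram per square centimetre per hour, against a plausible load of tens to hundreds of micrograms per square centimetre. That is slow enough to matter over 180 h. Both films have the same exposed area, so the larger reservoir will deplete proportionally more slowly.

I would expect faster early loss followed by a slow tail in both, with the five-layer film releasing more oil in total but a smaller fraction at a given time. Its total should be less than fivefold higher, with the fractional curves drawing closer as escape from the fibres becomes limiting. Keep airflow matched and humidity near that of a strawberry pack, since water plasticizes zein and speeds release.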